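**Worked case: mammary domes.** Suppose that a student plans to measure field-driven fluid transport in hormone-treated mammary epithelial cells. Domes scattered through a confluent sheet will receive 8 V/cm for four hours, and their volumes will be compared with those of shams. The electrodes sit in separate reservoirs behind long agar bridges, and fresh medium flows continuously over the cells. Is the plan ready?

Electrode products are the familiar hazard, but the bridges and flowing medium deal with them. Less obvious is that the measured object is anchored in something that can respond to the stimulus on its own. Such a response adds a systematic change to the signal, and repetition merely makes the mixed result more precise.

Here the anchor is a cell sheet that may migrate along the field. Migration makes kidney domes lose volume, probably by disrupting their rims. Should mammary domes share this weakness, the student might infer outward transport from a mechanical collapse.

The plan therefore needs a test for a reversed sign, since kidney domes that shrink in a moving sheet swell in a halted one. The student should measure flat-sheet velocity at 8 V/cm and, if there is migration, titrate the PI3K inhibitor LY294002 to stop it. The kidney dose, about 25 µM, is only a starting point, and 50 µM reverses those cells. After an hour's pretreatment, the drug stays in the perfusate of both stimulated and sham cultures, with untreated pairs alongside. If the suspicion is right, shrinkage should give way to swelling as local speed falls. Transport is then judged solely from domes whose neighbours are verified to be stationary.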